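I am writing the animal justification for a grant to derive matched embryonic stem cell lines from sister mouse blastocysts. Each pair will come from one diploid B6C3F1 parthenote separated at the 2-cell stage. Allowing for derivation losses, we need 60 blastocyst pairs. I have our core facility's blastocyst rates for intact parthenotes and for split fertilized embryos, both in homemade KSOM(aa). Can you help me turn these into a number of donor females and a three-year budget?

The usual calculation borrows or multiplies those rates, but split parthenotes can largely fail in KSOM(aa) that supports both groups, so your budget could fall far short. Request a pilot first. Compare SAGE 1-Step with another commercial single-step human IVF medium, using about 25 split parthenotes each from shared activations. Take the lower confidence bound for the fraction yielding two blastocysts. Multiply it by diploid 2-cell rate, pair survival, pair recovery and oocytes per female, then divide 60 by that product. The evidence is from one laboratory, so make donor numbers conditional on your pilot.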